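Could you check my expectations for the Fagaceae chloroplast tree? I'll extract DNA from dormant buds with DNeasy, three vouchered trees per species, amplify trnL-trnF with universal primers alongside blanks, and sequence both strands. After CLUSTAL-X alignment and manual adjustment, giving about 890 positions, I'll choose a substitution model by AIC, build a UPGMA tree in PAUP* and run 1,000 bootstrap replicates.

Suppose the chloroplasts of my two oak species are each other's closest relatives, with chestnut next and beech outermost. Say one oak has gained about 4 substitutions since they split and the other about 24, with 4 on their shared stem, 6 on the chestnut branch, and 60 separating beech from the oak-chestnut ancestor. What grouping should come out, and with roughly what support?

Let's add up the branches to get the distances that UPGMA will see. The two oaks differ by 4 + 24 = 28 substitutions. The slow oak and chestnut differ by 4 + 4 + 6 = 14, and the fast oak and chestnut by 24 + 4 + 6 = 34. Beech lies 68 from the slow oak, 88 from the fast oak and 66 from chestnut.

Now we need to ask whether the method's clock assumption matters. UPGMA joins the closest pair first, which recovers ancestry only when rates are similar enough. Here the oaks would pair only if the fast oak had fewer than 10 substitutions, and it has 24. So we join the slow oak to chestnut at 14, add the fast oak at an average of 31, and add beech at about 74. Choosing the model by AIC won't help, because it corrects for repeated substitutions, not for rate differences between lineages.

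Would resampling expose the error? The wrong pair wins by 14 substitutions, with a standard deviation of roughly the square root of 24 + 4 + 6, or about 6. That is a lead of about 2.4 standard deviations, so almost every bootstrap replicate will repeat it.

We should therefore expect (((slow oak, chestnut), fast oak), beech), with roughly 98–99% support for the false oak-chestnut pair and about 100% for the group excluding beech. Use maximum likelihood without a strict clock, or neighbor-joining, rooted on beech. Either should reunite the oaks, with support of very roughly 90% or more if the four stem substitutions face little conflict.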